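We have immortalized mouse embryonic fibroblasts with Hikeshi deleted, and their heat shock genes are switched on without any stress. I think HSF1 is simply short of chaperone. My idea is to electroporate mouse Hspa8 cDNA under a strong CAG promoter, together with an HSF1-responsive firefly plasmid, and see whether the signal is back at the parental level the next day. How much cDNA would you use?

Fuse a classical nuclear localization signal to your Hsc70, and titrate that construct upward from a low dose. The signal recruits importin-α/β, giving the chaperone a route to HSF1 that does not need Hikeshi.

A strong promoter cannot be relied on to replace the carrier. It mainly fills the cytoplasm, where firefly luciferase is itself an HSP70 client. Because light scales with both synthesis rate and active enzyme lifetime, plain Hsc70 could brighten the wells and make you discard a correct hypothesis. The evidence for that increase is narrow and its mechanism unconfirmed, so measure the direction in your mouse cells.

Run plain and export-tagged Hsc70 at matching doses, keep total DNA constant, and image where each protein ends up. Add a Hikeshi cDNA rescue. For every condition, prepare sister wells with the same firefly enzyme under a constitutive promoter, and divide your reporter reading by theirs.

Finally, measure Dnajb1 and Hsph1 mRNA, using Hsf1 knockdown to verify that they depend on it. Your hypothesis is supported if the nuclear construct lowers both transcripts and light.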